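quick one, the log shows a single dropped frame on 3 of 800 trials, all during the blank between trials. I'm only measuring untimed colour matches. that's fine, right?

Yes, that's fine, and you can keep all 800 trials. A dropped frame during the blank just makes that blank one refresh longer, about 17 ms at 60 Hz. The colours being matched were unaffected, and such a small delay makes no practical difference to adaptation or to an untimed match.

There's nothing to fix or rerun. I'd only look again if drops became frequent enough to make the colour adjustment visibly jerky.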